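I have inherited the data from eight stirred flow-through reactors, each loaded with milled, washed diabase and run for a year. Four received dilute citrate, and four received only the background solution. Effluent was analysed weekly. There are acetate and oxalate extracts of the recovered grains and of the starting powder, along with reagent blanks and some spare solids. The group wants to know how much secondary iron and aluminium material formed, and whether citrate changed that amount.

My first impulse is to subtract the starting powder, but that assumes its contribution stayed fixed for a year. Milling leaves fines and cracked surfaces that probably dissolve in both reagents, and a reactor will wear those away just as a column would. Washing does not reliably remove them. The subtraction would give me new material minus lost extractability, which can be negative even where precipitates formed.

Here is what I will do.

1. I will confirm that all solids were extracted identically. Each pool in moles is (extract molarity − reagent blank molarity) × extract volume × dry mass in the reactor / subsample dry mass.

2. I will tabulate starting and final pools together, named for their reagents, and label the difference as net change in extractability.

3. I will compare the four citrate reactors with the four background reactors, using the spread among replicates for uncertainty. This comparison matters most, because both sets have been leached for a year. It gives the relative effect of citrate on extractability, though no absolute amount of precipitate.

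4. I will sum effluent concentration times volume, subtract what the feed supplied, and report that separately as minimum release. There is no biomass to add, and a negative extraction difference must stay out of this total.

5. I will plot the effluent against time and look for an early pulse, which would fit the loss of very reactive material. The milling explanation is only an inference. Next time I could stop extra reactors after the pulse for a baseline, although that is untested and would miss early precipitates.

6. I will compare element ratios in the extracts with those of the primary minerals and examine the spare grains for coatings. Supersaturated effluent would not be enough.

Without that independent support, I will report secondary formation as unresolved, with final pools as upper bounds on the secondary material these reagents recover.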